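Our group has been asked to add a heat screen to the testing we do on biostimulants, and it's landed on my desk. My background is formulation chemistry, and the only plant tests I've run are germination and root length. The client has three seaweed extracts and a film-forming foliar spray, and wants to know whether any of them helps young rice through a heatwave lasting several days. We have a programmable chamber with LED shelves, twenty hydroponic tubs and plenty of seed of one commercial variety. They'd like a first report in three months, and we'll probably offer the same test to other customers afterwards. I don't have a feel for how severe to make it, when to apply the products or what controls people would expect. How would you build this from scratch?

Spend the first month finding a heat treatment that cuts untreated growth by about half, then do three staggered runs. Grow seedlings for two weeks in Yoshida solution at pH 5 to 5.5, renewed twice weekly, at 28/24°C with 12-hour days. Pilot 42/32°C at 70% humidity for three, five and seven days, followed by a week's recovery. Adjust by 2°C if needed, and log solution temperature. Keep humidity the same between runs, because days of hot air can dehydrate shoots even with submerged roots.

Your twenty tubs fit four products plus a water control, heated and unheated, with two tubs each per run. Use about 15 seedlings per tub and randomise positions, but count the tub as the replicate. Unheated plants distinguish heat protection from general growth promotion, so they need a second warm space with matched lighting. Failing that, run them in the chamber in alternate batches, with fewer runs.

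Apply coded products at label rate two days before heating, spraying away from other tubs. Use root dosing only if that's how they're sold. Ask for formulation blanks, and follow up any winner against a mineral-matched control, since seaweed extracts supply nutrients.

Make shoot dry weight after recovery your main result, supported by survival and photographs. Check leaf temperature too, because films can restrict evaporative cooling. They may also help simply by saving water, so retest any winner and the water control in near-saturated air. A shrinking benefit points to water retention, while any that remains suggests other protection.

Report it as seedling protection in one variety at the humidity tested. For future customers, keep the seed lot and your best product as standards.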